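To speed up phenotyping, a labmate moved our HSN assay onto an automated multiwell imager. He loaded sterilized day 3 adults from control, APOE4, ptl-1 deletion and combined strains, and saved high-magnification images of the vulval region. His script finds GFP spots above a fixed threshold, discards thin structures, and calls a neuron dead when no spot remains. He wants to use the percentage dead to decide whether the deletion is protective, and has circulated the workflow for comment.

In young APOE4 adults, dysfunction is tracked by the course of the HSN proximal axon, which can kink, hook or lengthen while staying intact. The script throws that structure away. Moreover, APOE4 and ptl-1 deletion each dim the reporter, so a fixed threshold can label living cells dead and conceal rescue. Switching to spot area would not help, because the deletion alters that too.

He should confirm that the raw images resolve the roughly 11 µm from soma to vulval muscles, then classify 80–100 animals per strain with labels hidden. Direct ventral paths pass, as do anterior paths with one ventral corner. Additional corners, atypical slants and anterior hooks fail. The readout is failures over axons classified, compared by chi-squared test.

Blebs, beads and disappearances deserve their own column, with missing cells verified under differential interference contrast.

Path scoring has only one laboratory's manual work behind it, so he should check both columns against bagging in unsterilized siblings before automating. Bent axons should be reported as dysmorphia, since they do not prove death.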